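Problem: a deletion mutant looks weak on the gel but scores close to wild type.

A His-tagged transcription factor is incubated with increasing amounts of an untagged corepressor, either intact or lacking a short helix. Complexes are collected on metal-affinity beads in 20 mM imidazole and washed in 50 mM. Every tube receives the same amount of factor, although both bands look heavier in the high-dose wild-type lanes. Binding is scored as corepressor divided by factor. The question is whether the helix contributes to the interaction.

The tagged factor's band gets heavier with wild-type corepressor even though its input never changes. Uneven loading would not repeatedly favor those particular lanes.

**Likely cause.** Stringent imidazole removes some tagged bait, and bound prey can sometimes improve its retention. Dividing by recovered bait then cancels part of the binding difference. The mutant's relative score is multiplied by bait recovered with wild type / bait recovered with mutant. A threefold difference in bait recovery would therefore make the mutant look three times better. Neither the mechanism nor the frequency of this behavior is established, so test it with your own proteins.

**Remedy.**

1. Repeat the titration with identical factor input, bead volume, washes and fraction loaded.
2. Add a tube containing factor without corepressor. Also test both corepressors without factor at every dose.
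3. Run standards of each protein on the same gel, and convert the bands to pmol.
4. Calculate bound corepressor as the amount recovered with factor minus the amount recovered without it.
5. **Score the deletion as bound mutant / bound wild type at the same dose, without dividing by recovered factor.** If you need a per-bait figure, use the fixed input.
6. Plot recovered factor against dose for both variants, including the factor-only tube, across independent replicates.

**Interpreting the repeat.** If factor recovery consistently follows dose or variant, it cannot serve as a loading control, and replication must take care of handling variation. A rise confined to wild type is itself supporting evidence of binding. The original ratio then describes only the composition of what stayed on the beads. If recovery instead matches the factor-only tube within random scatter, dividing by it is acceptable.

**Verification.** Calculate the comparison both ways to see how much the denominator contributes. Bound corepressor reflects both complex formation and retention, so do not call it an affinity. Confirm the helix's role by another capture method, such as immobilizing biotinylated corepressor, allowing that the defect may differ in size.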